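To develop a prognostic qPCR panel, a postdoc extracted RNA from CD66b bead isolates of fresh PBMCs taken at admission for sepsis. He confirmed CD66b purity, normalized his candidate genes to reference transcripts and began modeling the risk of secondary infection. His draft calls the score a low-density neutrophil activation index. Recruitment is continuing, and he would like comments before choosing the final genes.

The score cannot yet be assigned to neutrophils, because no one measured CD14. Such isolates can combine CD66b-high granulocytic cells with CD66b-low CD14⁺CD15⁻ monocytic cells, which resemble PMN-MDSCs and, with low HLA-DR, M-MDSCs respectively. A CD66b purity check accepts either. Monocytes also tend to yield more RNA, so a modest shift in their numbers could look like activation. Reference genes will not correct that.

For each new patient, he should run CD14 and CD66b together on the starting PBMCs and the isolate, counting both subsets among live singlets with monocytes retained. He should then test whether the score still predicts infection once the monocytic fraction enters the model, and confirm candidate genes in sorted CD66b-high CD14⁻ cells before fixing the panel.

For samples already lysed, VCAN and CSF1R assays can flag monocytic RNA, although they cannot recover the missing cell counts. Those samples should be described as PBMC-derived CD66b⁺ cells of possibly mixed lineage. How often the mixture matters remains uncertain, and his new measurements will show whether it does here.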